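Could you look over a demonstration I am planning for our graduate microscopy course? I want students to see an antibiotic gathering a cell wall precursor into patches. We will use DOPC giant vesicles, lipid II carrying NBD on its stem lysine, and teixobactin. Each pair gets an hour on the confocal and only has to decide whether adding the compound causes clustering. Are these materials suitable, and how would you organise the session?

Yes, they are suitable. The ligand that would make me change your probe is plectasin, whose clustering goes unseen when NBD is attached to the lysine. You are using teixobactin. Its assembly has been established independently, and the lysine probe reveals it, so the standard materials will do the job.

I would run the session as follows.

1. Make the DOPC vesicles with 0.4 mol% of your probe, and protect them from light.
2. Give each pair two chambers from the same preparation. One receives teixobactin, and the other receives the same volume of its solvent.
3. Have students begin with the control, choosing a low laser power so that the NBD lasts through the hour.
4. Ask them to image the treated chamber at the same settings, taking stacks so that they catch patches above and below the equator.
5. Have them score several vesicles per chamber and base their answer on the difference between the two.

You need neither a custom probe nor another instrument for this class. Go ahead with the lipid II you have.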